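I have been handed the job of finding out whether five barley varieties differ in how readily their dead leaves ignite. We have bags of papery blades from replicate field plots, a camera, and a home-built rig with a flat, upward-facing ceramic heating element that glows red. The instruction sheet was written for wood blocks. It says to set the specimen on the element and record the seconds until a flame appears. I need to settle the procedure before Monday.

I should hold the leaves above the element on wire mesh, so that they heat slowly enough to time. Wood blocks take a while to warm, but papery blades could flame as I release them. That can happen with grass on a 500 W epiradiator, and my glowing ceramic poses the same risk. All five varieties would then read about zero, however many plots I tested.

I will begin with 2-mm mesh at a height of 1 cm and adjust it until a thermocouple there reads 370–400 °C without a sample. Each load will be 0.2 g of 2-cm lengths, under a steady vertical airflow of 0.1 m/s.

Those are epiradiator settings with little independent checking, so I cannot assume their delays of a few seconds will carry over. My finest, driest leaves must take clearly longer to light than to load, and my coarsest must still flame. Instant flames mean going higher, and smouldering alone means going lower. Once both extremes work, I will clamp the support and count video frames from loading to flame.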